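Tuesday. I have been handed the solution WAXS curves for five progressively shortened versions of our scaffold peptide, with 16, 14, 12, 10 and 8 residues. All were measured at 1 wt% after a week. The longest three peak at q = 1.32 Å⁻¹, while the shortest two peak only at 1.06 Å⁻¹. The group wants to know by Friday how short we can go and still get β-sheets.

A hasty answer of twelve residues could overstate the minimum, because β-sheet fibrils can lack the 4.8 Å reflection. Using d = 2π/q, my shortest two give 5.9 Å, possibly the stacking distance of differently packed sheets, although below the customary 8–12 Å. That assignment is tentative. I will remove trifluoroacetate, prepare matching week-old samples in D₂O, and check for a strong, narrow infrared band near 1620 cm⁻¹, then for fibrils by cryo-electron microscopy. Meanwhile, I will report that packing changes below twelve residues and that β-sheets remain possible.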